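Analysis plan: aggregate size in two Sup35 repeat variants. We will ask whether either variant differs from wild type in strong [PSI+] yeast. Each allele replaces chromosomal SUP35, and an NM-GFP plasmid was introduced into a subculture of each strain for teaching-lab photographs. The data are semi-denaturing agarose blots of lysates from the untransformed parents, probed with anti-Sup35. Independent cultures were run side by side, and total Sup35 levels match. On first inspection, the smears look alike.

These smears arise because SDS-resistant polymers survive sample preparation and move through agarose according to size, so each lane reflects the aggregates in the harvested cells. If those cells also make a tagged NM fragment, it can erase a mutation's effect on size, even when it is single-copy, natively expressed and matched to the mutation. A comparison without the fragment must then come first.

Our lysates came from the untransformed parents, which never contained NM-GFP. The blots already provide that comparison, and the standard analysis will proceed.

1. We will subtract background from unsaturated images and scale each lane's polymer profile to its total polymer signal.
2. We will calculate the mean migration as the sum of distance × intensity divided by the summed intensity.
3. We will compare each variant with wild type on the same gel, treating independent cultures as replicates, and report the difference with its confidence interval.

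Shorter migration will indicate larger polymers. Overlapping profiles will be reported as no detectable effect of the variant on polymer size under these conditions.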